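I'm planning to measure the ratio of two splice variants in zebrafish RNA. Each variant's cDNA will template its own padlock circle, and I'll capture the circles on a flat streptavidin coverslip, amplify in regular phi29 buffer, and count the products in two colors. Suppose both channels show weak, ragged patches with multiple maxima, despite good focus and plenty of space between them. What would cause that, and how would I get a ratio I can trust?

Each patch may be one product. On at least one flat streptavidin coating, products can sprawl in regular buffer, causing missed and duplicate counts. Sticking to the surface is a possible explanation, but it is unproven.

Amplify with 15% PEG 4000, which can produce about one bright, round spot for every captured circle. Don't substitute compaction oligos, as they can yield far fewer. Your coverslip may behave differently, so keep a PEG-free well alongside. Check each color's count against captured circles (input minus unbound, by digital PCR) before taking the ratio.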